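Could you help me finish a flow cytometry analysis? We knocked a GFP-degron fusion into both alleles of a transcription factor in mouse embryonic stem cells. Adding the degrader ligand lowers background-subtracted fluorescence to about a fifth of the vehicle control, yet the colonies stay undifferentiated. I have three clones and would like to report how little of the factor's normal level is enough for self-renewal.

Your fluorescence values come from two successive interventions: editing the gene, then adding ligand. The fusion can raise or lower abundance before any ligand arrives, and the vehicle control carries that change too. A fifth of a tripled baseline is 60% of normal, whereas a fifth of a halved baseline is 10%. GFP cannot distinguish these cases because unedited cells have none.

1. Culture the unedited parent and your clones with vehicle or ligand, under matched conditions, on at least three occasions.
2. Measure the factor with an antibody whose epitope the fusion leaves intact, normalising for loading.
3. Compute B = vehicle clone / vehicle parent, r = ligand clone / vehicle clone, and W = B × r, each with uncertainty.
4. Verify that ligand does not affect the parent and that GFP gives a similar r.
5. Score self-renewal in all four groups over several passages.

W is the fraction of normal that you can quote. If it lies near one, you need stronger depletion to learn how little suffices.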